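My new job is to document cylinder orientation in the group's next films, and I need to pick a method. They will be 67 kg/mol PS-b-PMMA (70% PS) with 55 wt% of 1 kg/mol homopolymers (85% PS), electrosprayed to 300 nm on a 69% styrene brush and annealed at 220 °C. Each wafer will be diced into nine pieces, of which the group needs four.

Damaging the samples is no concern with five pieces to spare. What bothers me is that my expectation for this surface comes from a pure polymer, while most of this film is something much smaller. Little chains probably crowd against a wall because their ends prefer it, and the structure that accommodates them can displace the usual one.

Mine are mainly PS, and would get the whole brush if the cylinders lay down. Total PS is 0.45 × 0.70 + 0.55 × 0.85, about 0.78, so spheres are conceivable too. If I took a quick top view and saw hexagonal dots, I could record vertical cylinders in a film that has none.

The neat rule says vertical on this brush, but with so much short homopolymer my prediction for any cylinders has to be horizontal. I'll request GISAXS, adding films at lower loadings so that I can follow the primary position q* without trusting the strongest peak. Dominant in-plane intensity near (√3/2)q* will indicate horizontal cylinders. Then I'll cleave spare pieces and image the full depth, to distinguish cylinders from spheres and see whether the orientation persists to the brush.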